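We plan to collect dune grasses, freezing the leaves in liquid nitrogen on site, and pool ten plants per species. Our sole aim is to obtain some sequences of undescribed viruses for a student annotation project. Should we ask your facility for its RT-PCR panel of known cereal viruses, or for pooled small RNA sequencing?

Degradation is the usual concern with field material, but freezing on site covers that.

Sequencing small RNAs does depend on a host response, and such readouts lose positives that respond feebly. T cells, for instance, can recognise normal tissue while making almost none of the cytokine used to detect recognition. Infected grasses can likewise give nearly blank libraries, possibly through weak silencing, which misleads anyone who counts blanks as uninfected.

You are making no claim about absence or frequency, and discovery is what this method does well. It needs no virus-specific primers, whereas the panel targets viruses already described.

Choose the sequencing. Send one pool per species, and we'll assemble the reads, search the contigs against viral databases, and return the candidates for annotation.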